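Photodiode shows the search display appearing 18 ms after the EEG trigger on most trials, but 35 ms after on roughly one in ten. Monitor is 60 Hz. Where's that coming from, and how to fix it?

The extra 17 ms is one refresh at 60 Hz, so the display is arriving a frame late on those trials. Most likely the trigger is sent before the screen flip, and drawing occasionally misses the deadline. The steady 18 ms is ordinary, reflecting scan-out, monitor lag and any wait for the flip.

To locate the slip, run about 200 trials with the photodiode, logging trigger and flip times. If the trigger-to-flip interval jumps on late trials, it's the first two items below. If it stays constant, suspect the third.

1. The trigger isn't tied to the flip. Send it with win.callOnFlip in PsychoPy, or immediately after Screen('Flip') returns in Psychtoolbox, so that a late frame also gets a late trigger.
2. Drawing takes too long. Build the stimuli during the intertrial interval, keep file writing away from display onset, and specify durations in whole frames. If you schedule flips by time, request them half a frame early.
3. The graphics system is holding an extra frame. Run true full screen on a single unmirrored monitor at native resolution, with vsync on and triple buffering and variable refresh off. Close background programs and disable the monitor's picture processing.

Then repeat the test. You want a single cluster of delays within a millisecond or two, and you can shift your event markers later by that constant. Put the diode patch at the height of the stimuli when measuring it, since the screen takes most of a frame to draw from top to bottom.

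If the slips persist, record the photodiode on a spare amplifier channel and epoch from its onset. That also rescues any existing recordings that include it. For those without it, shift the markers by the mean delay of about 20 ms. The remaining jitter will slightly blunt P1 and N1 but barely affect broader components. Check where your RT clock starts too, as those trials may carry the same 17 ms error.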